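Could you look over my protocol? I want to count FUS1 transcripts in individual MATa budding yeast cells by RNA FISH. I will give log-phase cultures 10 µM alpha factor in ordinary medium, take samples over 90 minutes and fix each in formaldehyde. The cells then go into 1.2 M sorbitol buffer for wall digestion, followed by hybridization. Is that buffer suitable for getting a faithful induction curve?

Fix each sample promptly at its time point, then digest in sorbitol as planned. Sorbitol is a concern when living yeast receive it together with pheromone: at 1 M with 10 µM alpha factor, about a third die within two hours. Those experiments call for 0.75 M KCl and viability counts under the combined treatment. Your cells meet sorbitol only after formaldehyde has stopped their responses, so it cannot change who survived or what they transcribed. It simply supports them while the wall is digested. Keep your buffer and proceed to hybridization.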